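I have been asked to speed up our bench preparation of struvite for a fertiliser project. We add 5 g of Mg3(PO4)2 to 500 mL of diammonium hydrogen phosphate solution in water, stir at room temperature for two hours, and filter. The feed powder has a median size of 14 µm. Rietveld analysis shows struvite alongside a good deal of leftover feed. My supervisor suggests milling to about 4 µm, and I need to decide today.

The grains are suspended in half a litre of stirred water, and that settles how I should think about size. Each one is surrounded by liquid from the moment it goes in.

I would hesitate if this were a premixed glycerol paste. There, water has to work its way in from outside, and fine powder seems to hinder it by narrowing pores and forming an early skin. The product can then shift from struvite, with six crystal waters, to dittmarite, with one, while conversion stays much the same. My beaker has no packed body to penetrate and no glycerol to displace. More surface should simply mean faster dissolution, so I will follow the suggestion.

I will mill a portion to about 4 µm and confirm its size by laser diffraction in isopropanol. Then I will run it beside the present feed with matching concentration, starting pH, temperature and stirring. I will dry both solids without heat to preserve the hydrate and compare their phase fractions. If less feed remains and filtration is still manageable, we will switch.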